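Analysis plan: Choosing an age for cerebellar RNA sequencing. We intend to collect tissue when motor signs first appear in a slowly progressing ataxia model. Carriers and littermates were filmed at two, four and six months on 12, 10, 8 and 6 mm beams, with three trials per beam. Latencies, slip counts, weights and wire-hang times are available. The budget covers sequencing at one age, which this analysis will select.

Onset will be dated only after crossing style has been scored. Mildly affected carriers may crawl about as fast as littermates walk, so relying on latency could make us collect tissue months late.

A blinded scorer will assign each trial to walking (belly clear, paws on top), crawling (belly dragged or sides clasped) or failure (fall, jump or rescue). Walking success will equal walks divided by all attempts.

At each age, we will compare the proportions of mice walking most trials by Fisher's exact test, using 0.05/4 per diameter. All four beams will be retained because early differences may be limited to the intermediate beams or the narrowest. Latencies and hindlimb slips over the central 70 cm will be presented by style.

We will provisionally select the earliest age with a deficit in walking success, latency or slips, check whether weight or weakness explains it, and seek confirmation from ladder stepping patterns.

Because findings vary among laboratories, we will also compare crawled and walked latencies within each beam to see whether masking occurs in this model.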